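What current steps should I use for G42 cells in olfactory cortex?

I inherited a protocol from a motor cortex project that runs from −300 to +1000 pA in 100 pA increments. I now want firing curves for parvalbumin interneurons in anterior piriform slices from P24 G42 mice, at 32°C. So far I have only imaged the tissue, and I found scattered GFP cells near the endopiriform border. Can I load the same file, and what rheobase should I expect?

Cut your increments to 5–10 pA for passive measurements and about 10 pA near threshold, and plan for cells that are not fast-spiking. G42 labels only a subset of interneurons, and that subset can change between regions. Scattered, deep labeling is a warning that you may have a different cell type.

Piriform G42 cells have an input resistance around 450 MΩ, about seven times the neocortical value. Since ΔV = I × R, your 100 pA increment nominally gives 45 mV. It also jumps straight past a typical rheobase of roughly 70 pA. Expect 1 ms spikes, strong adaptation and a ceiling near 70 Hz. These estimates rest on little data, particularly for rheobase, so begin each cell with a −10 pA test pulse and scale from its response.

Patch a few green neocortical cells in those slices too. Normal fast spiking there argues against bad tissue or technique. For firing curves that represent piriform parvalbumin cells, record from a PV-Cre reporter, and stain before calling your GFP cells parvalbumin-positive.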